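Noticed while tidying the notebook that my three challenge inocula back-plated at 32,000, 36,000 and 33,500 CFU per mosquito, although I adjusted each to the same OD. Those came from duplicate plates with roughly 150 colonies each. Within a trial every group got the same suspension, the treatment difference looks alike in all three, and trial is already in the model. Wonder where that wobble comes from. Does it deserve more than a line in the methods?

No, one line is enough. Your three inocula average about 33,800 CFU with a coefficient of variation of 6%, which is very good for suspensions matched by OD.

Colony counting alone accounts for that much wobble. Duplicate plates of about 150 give you 300 colonies per estimate, and the Poisson error on 300 is about 17 colonies, or 6%. You would see this spread even if the three suspensions were identical. Pipetting during dilution and small differences in viable cells per OD unit can contribute too, but you don't need them to explain these numbers.

The treatment comparison is also protected, because groups within a trial shared a suspension and your trial term absorbs any real difference between days. There is no reason to add dose as a covariate, since it has only one value per trial.

You could write: "Inocula were standardized by optical density, and all groups within a trial received the same suspension; back-plating in duplicate gave estimated doses of 32,000, 36,000 and 33,500 CFU per mosquito in the three trials." Then carry on preparing them the same way.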